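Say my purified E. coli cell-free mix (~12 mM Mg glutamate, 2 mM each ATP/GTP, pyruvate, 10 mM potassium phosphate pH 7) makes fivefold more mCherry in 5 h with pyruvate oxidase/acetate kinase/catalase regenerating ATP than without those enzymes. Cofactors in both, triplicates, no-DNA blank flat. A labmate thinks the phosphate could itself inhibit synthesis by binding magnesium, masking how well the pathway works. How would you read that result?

I'll start by following the phosphate. Pyruvate oxidase combines it with pyruvate and oxygen to make acetyl phosphate, acetate kinase passes it to ADP, and protein synthesis releases it again. Some acetyl phosphate hydrolyses on the way, wasting fuel but returning the phosphate. So phosphate is a required substrate, and removing it would starve the pathway.

How much magnesium could it divert? ATP and GTP bind tightly and take about 4 mM of the 12 mM, with more going to the other nucleotides, RNA and glutamate. Phosphate binds weakly at pH 7 in this much salt, so I'd roughly estimate that it holds 1 to 2 mM. That could move the mix somewhat off its optimum, but both arms start with the same burden. To hide a much larger benefit, it would have to hurt the regenerating arm selectively, yet that arm recycles phosphate while the control accumulates it. Precipitation could remove more magnesium, but I wouldn't expect much at this pH and free magnesium concentration.

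Next, the ATP becomes RNA and protein, and only finished, folded, oxidised mCherry is counted. The oxidase competes for the oxygen needed for maturation and makes peroxide, although catalase clears that and returns half the oxygen. Some protein may still be dark at five hours, particularly in a deep, sealed well, but this would understate the gain and could not create it. The flat no-DNA blank also argues against flavin chemistry supplying the signal.

I'd read the result at face value: the pathway regenerates ATP well enough to give about fivefold more mCherry under these conditions, and phosphate is unlikely to be masking much. A small magnesium titration, say 12 to 16 mM, might improve the yield, but the conclusion doesn't depend on it.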